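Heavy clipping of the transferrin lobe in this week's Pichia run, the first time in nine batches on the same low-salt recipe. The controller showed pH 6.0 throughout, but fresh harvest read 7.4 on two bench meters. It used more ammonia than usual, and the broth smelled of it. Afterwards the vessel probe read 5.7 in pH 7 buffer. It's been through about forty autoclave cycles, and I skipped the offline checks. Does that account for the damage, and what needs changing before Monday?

Yes, very probably. The probe reads 1.3 units low in buffer, which closely matches the 1.4 unit discrepancy at harvest. The controller kept adding ammonia to correct a false reading, so the culture ended up near pH 7.4. That favors serine proteases, while free ammonia stresses cells and promotes protease release. It can also precipitate magnesium, which is already scarce in a low-salt medium. After eight good batches, I would leave the recipe and setpoint alone.

Replace the probe, even if it appears to recalibrate, since forty autoclave cycles is a reasonable lifetime and it is likely to drift again. Calibrate the new one in fresh pH 4 and 7 buffers, looking for a slope of about 95 to 102% and an offset within about 20 mV. Use the vessel's own cable and transmitter. If a new probe also misreads, check for a damp connector or damaged cable. If you cannot get one by Monday, borrow one or postpone.

Check pH offline after sterilization, before induction and at least twice daily, reading samples immediately. Confirm and correct any discrepancy above 0.2 units, and if it keeps returning, control from the bench readings. Plot cumulative ammonia use against your good batches as an early warning. Doing that with this week's log should also show when the drift began, and a gel of any saved samples will show whether clipping followed it.

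On the next run, save supernatant daily and chill and clarify the harvest promptly. If clipping returns at a verified pH of 6.0, look for cell death from methanol accumulation or oxygen shortage, then try inducing at 24 °C or harvesting earlier. Avoid going much more acidic, as the lobe releases its iron and becomes easier to cleave.

I would keep this batch out of any quantitative work. If you need to salvage it, add 1 mM PMSF, avoid EDTA, purify cold and judge fractions on a reducing gel, because disulfides can hold nicked protein together.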